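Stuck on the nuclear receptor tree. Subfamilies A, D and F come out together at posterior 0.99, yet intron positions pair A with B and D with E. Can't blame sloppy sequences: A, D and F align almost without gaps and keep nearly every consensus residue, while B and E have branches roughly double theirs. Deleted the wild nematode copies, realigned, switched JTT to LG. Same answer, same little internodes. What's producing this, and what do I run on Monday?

My best bet is that A, D and F are grouping because they've changed least, an artefact called short-branch exclusion. The faster B and E get drawn toward each other or the outgroup, leaving the slow subfamilies united by retained ancestral residues. Their near-consensus sequences fit, and with little internodes a twofold contrast may be enough. Removing the nematodes left that rate contrast intact, and JTT and LG share the weakness of using one amino acid profile for all sites. A posterior of 0.99 offers no protection against a wrong model.

On Monday, first rank divergence independently of your tree. Count unique substitutions at nearly invariant columns, using each subfamily's slowest member because close relatives hide each other's changes. Also add 100 random sequences of average composition, one at a time, and record where parsimony attaches them, since they tend to join divergent branches. Drop the strongest attractors and repeat for a few rounds. If A, D and F stay lowest on both measures, divergence alone predicts your clade, making it suspect though not necessarily false.

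Follow with quick deletion runs: one without B, one without E, and both again without the outgroup. If B joins A once E is gone, or E joins D once B is gone, attraction is strongly implicated. Then run the full set in IQ-TREE under LG+C60+F+G (C20 if the alignment is short), with 1,000 ultrafast bootstraps and SH-aLRT replicates. Repeat with A+B and D+E constrained, and compare the trees by AU test with 10,000 replicates. If the constrained tree isn't rejected, the sequences don't convincingly contradict your introns.

The most useful lasting fix is to break up the B and E stems with slowly evolving, early diverging members, trying amphioxus, annelids, molluscs and cnidarians where they have them. For a direct test of bias, simulate 100 alignments on the intron tree with AliSim under the fitted mixture model, then analyse them under plain LG. Frequent recovery of A+D+F shows that your original method can manufacture that clade.

The other possibility is that the introns mislead. Map them onto the protein alignment and confirm identical position and phase, then check that they're absent from outgroup subfamilies, since ancestral introns lost elsewhere don't establish a pairing. Also build separate trees for the DNA-binding and ligand-binding domains, as supported conflict could indicate a domain swap, though the short DNA-binding domain may resolve little.

If the introns are derived and the sequence grouping is unstable or predicted by divergence alone, I'd favour A+B and D+E and report both topologies.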